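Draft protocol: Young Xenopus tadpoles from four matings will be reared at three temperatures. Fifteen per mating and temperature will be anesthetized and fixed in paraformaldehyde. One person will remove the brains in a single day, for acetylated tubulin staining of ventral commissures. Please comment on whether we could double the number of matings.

Comments: Replication here is capped by individual handling, which lengthens with each added specimen. Batch digestion can lift such a cap, but probably works less well once proteins are cross-linked. At five minutes each, your 180 brains already need fifteen hours, so replicates would be dropped.

Zebrafish larvae fixed in trichloroacetic acid (TCA) and briefly digested shed intact brains on swirling. Tubulin stains well, though bright-field detail and some antigens suffer. Tadpoles may differ, so test before expanding.

1. Fix spare tadpoles overnight at 4°C in 2% TCA in PBS with 1% Triton X-100.
2. Wash, then try 1 mg/mL collagenase in PBS for 10, 15 and 20 minutes.
3. Wash, swirl gently, and count intact brains.
4. Double the matings only if recovery is adequate and stained commissures are continuous.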